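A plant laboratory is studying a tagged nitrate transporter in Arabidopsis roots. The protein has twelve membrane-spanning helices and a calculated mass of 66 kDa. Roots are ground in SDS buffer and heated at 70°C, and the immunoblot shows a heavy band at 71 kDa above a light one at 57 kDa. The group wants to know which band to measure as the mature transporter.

Band position reflects mobility relative to soluble standards. Hydrophobic helices bind SDS differently, so a monomer of mass M appears at fM, with f often below one even after glycosylation.

Denaturation adds a second effect. In heated SDS, most of the protein can aggregate irreversibly, sometimes into a discrete band near just 1.25fM. If f were 0.86, the monomer would appear near 57 kDa and that aggregate near 71 kDa, just where a glycoform is expected. Neither factor is a constant, so position cannot decide the matter.

Handling can, because glycans are attached in the root while these aggregates form in the tube. Disrupt roots cold with protease inhibitors and pellet membranes at 100,000 g for 30 minutes at 4°C. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again. Leave the supernatant in reducing SDS buffer overnight at room temperature, and run it beside the heated preparation.

If harsh treatment moves signal from 57 to 71 kDa, the lower band is the likely monomer. An unchanged upper band may be a real modification. Test glycosylation afterward, using the gentle extract.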